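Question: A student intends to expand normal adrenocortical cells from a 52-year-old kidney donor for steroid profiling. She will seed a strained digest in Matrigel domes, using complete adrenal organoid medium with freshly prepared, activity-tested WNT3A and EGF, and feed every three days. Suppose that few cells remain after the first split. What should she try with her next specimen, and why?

Model answer: Inactive growth factors would be the commonest guess, but hers are fresh and tested.

More telling is the combination of weakly proliferative cells and a setting that restricts movement. Organoids can arise through repeated division of one cell or through the union of many. A matrix favours the first process and probably impedes the second.

Adult adrenocortical cells use the second. When embedded they grow adherently, and the majority are lost at passaging, so she could mistake an unsuitable format for a poor specimen.

She should omit Matrigel and let the cells self-assemble while floating. She should coat a 24-well plate for two hours with 1.6% Pluronic F-127, wash it twice with PBS, and seed roughly 30,000 cells per well in the same medium, keeping the aggregates at every change. The ratio of recovered to seeded cells should guide each split, and she should profile steroids by passage three, after which growth slows sharply.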